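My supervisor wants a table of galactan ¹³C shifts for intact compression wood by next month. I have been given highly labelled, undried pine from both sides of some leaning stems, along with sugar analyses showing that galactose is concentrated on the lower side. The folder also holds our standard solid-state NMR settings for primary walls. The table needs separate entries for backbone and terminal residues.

Those settings assume that galactan is mobile, and I can't assume that here. Compression wood is comparatively dry even when fresh, and its galactan is restrained and disordered. Mobility selection and INADEQUATE would probably leave my table half empty, with broad lines lost under cellulose. Extra water is unlikely to fix that.

This picture rests on one pine species, so I'll compare 1D cross polarisation (CP) against direct polarisation at 2 s and 20 s delays. Unless the short delay favours sharp galactan peaks, I'll use CP proton-driven spin diffusion.

I want each C4 to report on its own residue, which means 30 ms mixing. At 400 ms I would also see neighbouring polymers. I need to remove the background too, so the opposite wood gets identical acquisition and processing.

My backbone entries will come from the 78.5 ppm slices and my terminal entries from the 69.5 ppm slices, each as compression − k × opposite. I'll first match cellulose at 89 ppm, then vary k. Only stable peaks forming a full galactose pattern go in the table.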